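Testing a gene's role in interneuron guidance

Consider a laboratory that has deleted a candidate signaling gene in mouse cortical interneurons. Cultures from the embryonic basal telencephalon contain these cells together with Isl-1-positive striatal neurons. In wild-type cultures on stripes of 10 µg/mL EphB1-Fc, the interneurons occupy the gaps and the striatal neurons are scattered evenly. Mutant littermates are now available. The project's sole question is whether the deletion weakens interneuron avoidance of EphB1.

Use the standard 10 µg/mL coating for both genotypes and compare their interneurons directly. A higher dose becomes necessary when an experiment asks whether a second population stops on the cue. Arrest can demand more protein than repulsion, so scattered cells should be tested at about five times the concentration before being called unresponsive. Here, however, the question concerns only interneuron avoidance, which the wild-type cultures already display. No conclusion depends on the striatal cells.

Begin by preclustering the EphB1-Fc with 30 µg/mL fluorescent anti-human IgG. Prepare control stripes from an equimolar amount of Fc with the same antibody concentration. Use one protein lot and one type of coverslip throughout, since either can alter the effective coating.

Apply the stripes for 30 minutes at 37°C, and follow with a layer of laminin and poly-L-lysine. Seed mutant and wild-type cells in parallel at about 750 cells/mm², giving each genotype both cue and control coverslips. Fix the cultures on the second day after plating.

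Next, stain for Isl-1 so that striatal neurons can be excluded from the count. Including these evenly spread cells would dilute the measured avoidance, and a difference in their abundance could mimic an effect of the mutation. With genotype concealed, count the Isl-1-negative neuronal somata on and between the stripes. Divide each total by the area it came from to obtain a density, D, and calculate:

Preference = D_on/(D_on + D_off)

Confirm that both genotypes score close to 0.5 on Fc and that wild-type interneurons score clearly lower on EphB1-Fc. Then compare the genotypes, treating embryos as the replicates. A consistent shift toward 0.5 in the mutant indicates weakened repulsion at this dose.

Finally, report the coating concentration with the result, and confine the conclusion to the presumptive interneurons that were scored.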